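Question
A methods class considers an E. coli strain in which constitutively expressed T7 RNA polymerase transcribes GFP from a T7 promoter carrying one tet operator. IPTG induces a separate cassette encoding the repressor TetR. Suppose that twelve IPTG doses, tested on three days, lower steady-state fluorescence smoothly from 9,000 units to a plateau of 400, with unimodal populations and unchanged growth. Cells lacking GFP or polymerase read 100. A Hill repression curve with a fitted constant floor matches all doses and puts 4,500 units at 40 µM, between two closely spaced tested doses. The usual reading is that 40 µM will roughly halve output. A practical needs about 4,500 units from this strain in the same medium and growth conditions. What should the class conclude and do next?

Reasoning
The first thing to check is whether "half" means the number your practical needs. With a floor of 400, the midpoint of the repressible range is 4,700 units. Half the starting signal above the background of 100 corresponds to a reading of 4,550. These definitions differ slightly, but your fit places 4,500 itself at 40 µM, so you have not confused a fitted midpoint with the target.

Next, consider the floor. The plateau is 300 units above the control cells, which suggests that some transcription escapes TetR. That would matter if you needed the gene fully off, and a model forced down to zero could misplace the curve. Your model includes the floor and matches every dose, however, and the target lies far above it. You do not need to explain the leak to use the calibration.

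Could the average conceal a mixture of bright and dark cells? IPTG induction can behave that way, but your populations are unimodal and the response is smooth. Could the decline come from burden or altered dilution of GFP? T7 expression can certainly tax cells, but growth is unchanged across doses. Slow loss of existing GFP could also mislead an early reading, yet these are steady-state values, and the practical uses the same growth conditions.

The remaining question is whether the Hill equation is the true mechanism. It may well not be, since IPTG acts through TetR production and then through operator occupancy, and the fitted parameters lump those steps together. That would make predictions for another promoter or strain risky. Here you are interpolating between two closely spaced measured doses, with data from three days, in the same strain and medium. Almost any smooth curve through those points would give nearly the same answer.

None of these objections survives, so you can be very confident in the usual reading. Conclude that 40 µM IPTG roughly halves steady-state output, and run the practical at that dose as you ran the calibration, expecting about 4,500 units with ordinary day-to-day scatter. No further experiment is needed.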